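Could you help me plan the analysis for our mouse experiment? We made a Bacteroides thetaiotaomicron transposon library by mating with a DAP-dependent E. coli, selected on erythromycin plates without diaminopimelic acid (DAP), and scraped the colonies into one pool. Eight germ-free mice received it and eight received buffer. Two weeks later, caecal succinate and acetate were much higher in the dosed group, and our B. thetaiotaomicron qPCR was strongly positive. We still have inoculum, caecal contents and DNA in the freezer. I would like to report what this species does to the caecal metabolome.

Look for the E. coli donor in your mice and inoculum before assigning these changes to Bacteroides. If the donor tolerates your antibiotic, DAP starvation was the only barrier, and residual DAP, cross-feeding or escape from auxotrophy could defeat it. Scraping collects survivors, and E. coli able to grow in a germ-free gut commonly reaches 10⁹ cells per gram. Neither your qPCR nor your buffer group would reveal it. How often this happens is unknown, so test your own material.

1. Start with the caecal DNA, which matters most whatever the inoculum shows. Run shotgun taxonomic profiling, or at least E. coli qPCR, beside germ-free samples, extraction blanks and a donor-spiked control. Confirm positives with donor-specific markers and culture, since DNA alone does not prove that cells were alive.

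2. Plate the actual inoculum, after outgrowth, aerobically with and without DAP. Bacteroides will not grow. Colonies only with DAP suggest donor, while colonies without it suggest an escapee or another contaminant. No colonies from N plated library cells puts the culturable donor fraction below about 3/N with 95% confidence.

3. Calculate loads. Divide each species' read count by its genome size, rescale these values to sum to one, and multiply by total cells per gram from flow cytometry.

4. If you find only Bacteroides, report monocolonisation with the detection limit. If you find donor, report a mixed exposure with both loads. If testing proves impossible, write "mice given the library" and say that carryover was not excluded.

5. If donor is present, be wary of succinate and acetate, along with formate, lactate, ethanol and ethanolamine, because E. coli makes or consumes them. Plot them against donor load, although a flat relationship will not clear it.

6. Clean an affected library with an independent counterselection that Bacteroides tolerates, then recheck purity and insertion diversity. Reproducing the key differences with that pool or pure wild type gives the strongest attribution.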